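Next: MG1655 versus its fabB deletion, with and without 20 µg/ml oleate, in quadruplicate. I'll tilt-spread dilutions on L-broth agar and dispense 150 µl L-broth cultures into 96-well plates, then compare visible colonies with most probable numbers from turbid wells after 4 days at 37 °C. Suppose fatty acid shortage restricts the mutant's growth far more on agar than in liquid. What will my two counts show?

The straightforward expectation is that, without oleate, the mutant's most probable number will be far above its colony count. Losing FabB blocks unsaturated fatty acid synthesis, leaving the cells dependent on traces in the medium. If those support growth much better in liquid, single cells will turn wells turbid while equivalent cells fail to make visible colonies. Oleate should bring the plate count up towards the liquid estimate. MG1655 should give similar counts by both methods, with or without oleate.

Could mutant cells be dividing slowly on agar into microcolonies that I will miss? They could, and that would matter if I were claiming that they had died or never divided. But I am comparing the ability to grow to a visible population. A small visible colony takes roughly a million cells, while a turbid 150 µl well takes roughly ten million, so the wells have no easier threshold. Both get four days, whereas the wild type forms colonies overnight. A cell that manages only a microcolony in that time, when its counterpart clouds a well, is showing exactly the restriction on agar that I want to measure.

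The straightforward reading holds. The ratio of colonies to most probable number will be far below one for the unsupplemented mutant and near one, within counting error, for the other three combinations, reflecting a real difference between solid and liquid growth.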